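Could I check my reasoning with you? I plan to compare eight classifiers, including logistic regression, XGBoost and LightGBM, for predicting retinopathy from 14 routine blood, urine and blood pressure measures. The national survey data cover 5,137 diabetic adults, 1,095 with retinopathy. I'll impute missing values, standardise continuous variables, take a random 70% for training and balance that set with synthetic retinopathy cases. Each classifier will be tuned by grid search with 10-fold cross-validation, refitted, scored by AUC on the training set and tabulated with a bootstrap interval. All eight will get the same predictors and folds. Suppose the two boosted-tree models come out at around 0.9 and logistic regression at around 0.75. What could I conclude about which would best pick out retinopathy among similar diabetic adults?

I start by asking when a training AUC is a fair guide to performance. It works tolerably for small, rigid models fitted to many independent, real observations. Logistic regression with 14 predictors is such a model, but boosted trees can memorise individual patients. Cross-validation chooses their settings, yet the refitted models are still scored on people they have already seen, and bootstrapping those predictions just puts an interval around the inflated figure. Could that optimism reach 0.15? With trees on data of this size, it easily could.

Then I look at the material itself. The training set holds about 770 real cases and 2,830 controls, so balancing adds about 2,060 synthetic cases, nearly three quarters of the positives. Assuming SMOTE-style interpolation, these cluster between real cases and often take values between the usual rounded laboratory readings. Trees can learn those signatures far better than a linear model can. Because balancing precedes cross-validation, relatives of the same patient also land in different folds, so tuning rewards this behaviour. Identical folds don't help, since the bias differs between models.

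So I couldn't conclude which classifier is best. I would expect the trees to fall substantially on new patients and logistic regression only slightly, possibly closing or reversing the gap. I would fit imputation, scaling and any balancing within each training fold, then score the final models once on the unbalanced 30%, about 1,540 people with 330 cases. Paired bootstrap intervals for the AUC differences there would answer your question.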